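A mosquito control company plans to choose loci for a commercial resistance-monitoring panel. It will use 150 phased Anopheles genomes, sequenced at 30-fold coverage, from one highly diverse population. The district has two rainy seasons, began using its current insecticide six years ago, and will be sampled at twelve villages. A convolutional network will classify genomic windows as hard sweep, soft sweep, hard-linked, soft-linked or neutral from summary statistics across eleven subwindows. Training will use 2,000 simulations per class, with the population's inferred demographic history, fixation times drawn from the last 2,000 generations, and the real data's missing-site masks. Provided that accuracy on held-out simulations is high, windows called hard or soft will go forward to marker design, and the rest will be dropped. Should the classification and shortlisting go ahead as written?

We have good reasons to like this design. Thirty-fold coverage and 150 phased genomes should give sound summary statistics, the inferred demography limits confusion between bottlenecks and sweeps, and the masks expose the network to realistic missing data. The linked classes help keep us from choosing a sweep's shoulders. Twelve villages and two rainy seasons might suggest structure or fluctuating numbers, but we have one population whose high diversity argues against severe recurrent crashes.

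What about timing? Every sweep we simulate has reached fixation. At roughly twelve generations a year, the current insecticide has acted for about 6 × 12 = 72 generations. Even with a 10% advantage per allele copy, rising from 1% to 99% takes about 2 × ln(99)/0.1 = 92 generations. Stronger selection or earlier exposure could finish the job, but we should expect that some relevant alleles are still segregating, and those are the ones most worth monitoring.

Would the network catch them anyway? It might call an incomplete sweep soft, which would keep it on our list. But the remaining unswept haplotypes preserve diversity, so it could also call that window linked or neutral, and we would discard it, though findings on how often this happens are mixed across labs. High held-out accuracy cannot reassure us, because those simulations contain no incomplete sweeps either. Meanwhile, our training reaches back about 2,000/12 = 167 years, so confident calls may have nothing to do with this insecticide.

So we should not go ahead as written. We should retrain with ongoing hard and soft sweeps, plus their linked classes, spanning recent onsets and a range of present frequencies, and let those sweep calls go forward too. Before dropping any windows, we should check recovery of simulated sweeps at intermediate frequencies. We can be confident that the training gap is real, and fairly confident that closing it will rescue useful loci, though we cannot yet say how many.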